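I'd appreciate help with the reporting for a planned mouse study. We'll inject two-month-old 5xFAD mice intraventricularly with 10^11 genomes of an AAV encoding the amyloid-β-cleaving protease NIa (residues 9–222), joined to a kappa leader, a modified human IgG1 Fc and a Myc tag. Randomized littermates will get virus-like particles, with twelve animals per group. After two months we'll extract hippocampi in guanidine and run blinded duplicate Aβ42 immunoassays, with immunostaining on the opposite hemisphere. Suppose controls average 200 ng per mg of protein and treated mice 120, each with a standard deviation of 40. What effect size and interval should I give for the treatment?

Let's start with the sizes. The difference is 80 ng/mg, and its standard error is 40 times the square root of 2/12, or 16.3. With 22 degrees of freedom, we multiply by 2.07 to get a margin of about 34. An artefact would need to supply more than half of the difference to bring that interval to zero.

Could the Fc obstruct or misfold the protease? Each is roughly 25 kDa per chain, so some hindrance is conceivable, although Fc usually folds independently and the substrate is a small peptide. More importantly, we are estimating the effect of the fusion as delivered. Any weakening is already included in the 120, and it couldn't manufacture a reduction. It would matter only if we claimed to have measured the potency of unfused NIa.

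Could cleavage continue after harvest and exaggerate the effect? We'd need to lose about 40% of the Aβ42 during processing, against two months available in the animal. At the usual concentration of about 5 M, guanidine unfolds the enzyme as it releases the deposited peptide. Dilution for the assay leaves very little protease to refold, so substantial loss is unlikely. Staining of the fixed hemisphere gives us a separate check.

Finally, virus-like particles match the capsid exposure but not the vector genome or expression of a foreign Fc protein. Those might contribute through microglial activation, so attributing the whole effect to cleavage would need a catalytically inactive fusion. The treatment comparison itself remains valid.

We should report that the vector lowered guanidine-extractable hippocampal Aβ42 by 80 ng per mg of protein relative to virus-like particles, with a 95% confidence interval of 46 to 114. That is a 40% reduction, with an interval of about 24% to 52% when calculated on the log ratio. If a standardized effect is wanted, Cohen's d is 2.0, with an interval of roughly 1.0 to 3.0.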